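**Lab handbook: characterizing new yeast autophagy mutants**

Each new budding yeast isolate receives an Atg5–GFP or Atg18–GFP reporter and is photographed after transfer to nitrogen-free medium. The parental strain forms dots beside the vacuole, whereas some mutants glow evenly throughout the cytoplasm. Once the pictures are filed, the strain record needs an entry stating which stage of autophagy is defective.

1. Leave the stage blank for now. Protein scattered across tiny membranes can look soluble, even while accumulating there.
2. Starve both strains exactly as for microscopy, lyse without detergent, and ultracentrifuge the cleared lysate to collect membranes.
3. Blot total, supernatant and pellet for both reporters. Normalize pellets to a membrane marker, because recovery varies.
4. Measure Atg8–PE on a urea gel, because lipidation can fail separately.
5. Record a recruitment or retention defect only if pellet signals drop while totals hold. Retained proteins with reduced Atg8–PE suggest a later block, at or before lipidation.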